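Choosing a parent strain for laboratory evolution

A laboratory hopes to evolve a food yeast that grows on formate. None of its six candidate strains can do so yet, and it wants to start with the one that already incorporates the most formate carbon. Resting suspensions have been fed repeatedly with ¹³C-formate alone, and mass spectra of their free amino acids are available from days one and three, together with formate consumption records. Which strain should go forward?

Label in free metabolites can fall even while tracer is supplied. Resting yeast on formate alone probably starve, allowing unlabelled biomass carbon to dilute these pools, so a day-three ranking could discard the best assimilator. Rank the strains at about 24 hours, after confirming that each was still consuming formate. For serine and methionine, subtract the M+0 fraction from that of an unlabelled control, trusting only differences beyond measurement error and replicate scatter. Evidence for this timing is limited, so resample earlier any strain whose consumption had already dropped sharply.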